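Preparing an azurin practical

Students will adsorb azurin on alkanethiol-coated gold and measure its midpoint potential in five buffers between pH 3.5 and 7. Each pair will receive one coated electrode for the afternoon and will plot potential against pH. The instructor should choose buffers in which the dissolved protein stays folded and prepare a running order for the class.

With one electrode per pair, every reading inherits the earlier exposures. Solution stability is insufficient assurance: another copper protein, AcoP, tolerates pH 2.8 when dissolved but largely stops responding on graphite at 3.5 or lower. Limited, informal evidence suggests the loss outlasts a return to 4.8. That need not apply to azurin, so rehearse on the class's exact coating.

1. Obtain steady waves from two films in a mild starting buffer, giving each its own baseline.

2. Take one through the planned buffers, most acidic last, to protect the earlier readings. Check pH 7 as carefully, because neutral conditions can also destabilize waves.

3. After each exposure, return to the starting buffer and scan repeatedly, allowing time for recovery.

4. Transfer the other film equally often without changing pH, to measure routine wear.

5. If the exposed film shows a persistent extra loss, try new films at closely spaced, decreasing pH values to find the limit.

Put on the class sheet only those buffers in which the wave is stable and after which it matches the control.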